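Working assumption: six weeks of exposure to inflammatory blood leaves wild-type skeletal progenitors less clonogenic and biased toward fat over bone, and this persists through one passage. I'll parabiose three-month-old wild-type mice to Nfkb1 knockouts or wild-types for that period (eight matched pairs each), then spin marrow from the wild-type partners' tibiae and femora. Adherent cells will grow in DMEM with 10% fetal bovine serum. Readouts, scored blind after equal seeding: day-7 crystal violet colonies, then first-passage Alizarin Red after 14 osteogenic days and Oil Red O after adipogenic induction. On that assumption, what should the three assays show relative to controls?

If this misled you despite good controls, I would look first at what was plated. Parabionts exchange blood cells, and adherent mouse marrow cultures retain macrophages through one passage. Some will therefore be Nfkb1 knockout cells, which equal seeding and wild-type pairs cannot reveal. They could dilute the progenitors or continue releasing cytokines in the dish.

To reverse your predicted pattern, they would need to produce enough TNF or IL-1 to suppress adipogenesis despite the progenitors' bias. That seems unlikely, because partner cells are usually a minority in marrow and your cultures receive no added inflammatory stimulus. Skeletal progenitors themselves barely exchange, so the colony founders remain wild-type. Carryover matters mainly if you later claim that the change is intrinsic to the progenitors, which would warrant repeating the assays after CD45 depletion.

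On your assumption, cells from the partners of knockouts should give fewer crystal violet colonies at day 7, less Alizarin Red mineral after 14 osteogenic days, and more Oil Red O-positive adipocytes than cells from the partners of wild-types.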